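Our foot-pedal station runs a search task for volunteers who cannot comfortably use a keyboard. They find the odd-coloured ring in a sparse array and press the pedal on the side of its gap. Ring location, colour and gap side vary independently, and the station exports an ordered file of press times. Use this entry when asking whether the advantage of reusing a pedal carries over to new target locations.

1. Code pedal matches (+0.5) and mismatches (−0.5) one to eight trials back before cleaning, because deletions distort lags.
2. Estimate same-location and changed-location benefits for all lags together, because carry-over absent after one trial may appear later.
3. Sum the codes, weighted by λ^(lag−1) × g, to predict press time. Fitting λ between zero and one allows for forgetting.
4. Compare AIC for g = 1, g = 1 only at unchanged locations, and g = exp(−distance/σ) with σ fitted, because carry-over may be partial.
5. Check held-out blocks, because support for delayed carry-over remains slim.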